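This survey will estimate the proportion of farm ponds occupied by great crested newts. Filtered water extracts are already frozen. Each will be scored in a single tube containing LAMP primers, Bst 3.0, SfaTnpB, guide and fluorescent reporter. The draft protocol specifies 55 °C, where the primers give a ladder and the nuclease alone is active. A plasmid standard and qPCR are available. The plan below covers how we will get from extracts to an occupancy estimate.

Scoring will wait until the temperature has been set in the complete mix. At 55 °C, tubes may amplify yet stay dark, making occupied ponds look empty. One activated nuclease cleaves many reporters, so cooler reactions can succeed without any ladder.

1. We will test 42, 44, 46, 48, 50, 52 and 54 °C with 1,000 plasmid copies, judging only reporter signal above matched no-template controls.

2. We will give the nuclease a fixed amount of heat-inactivated amplicon alone, with primers, with polymerase and with both. If cleavage drops, we will try one-third the primers and about 30% less polymerase and other LAMP reagents, keeping 250 nM nuclease, 750 nM guide and 250 nM reporter.

3. We will repeat the cooler settings down to a few copies per microlitre. The lowest input consistently detected within 40 minutes, with negative controls, decides the temperature. Brightness breaks ties, and a winning edge extends the scan. About 48 °C is likely, although evidence across primer sets is thin.

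4. Because cooling may allow mispriming, we will check pond extracts and smooth newt DNA against qPCR before scoring ponds and estimating occupancy.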